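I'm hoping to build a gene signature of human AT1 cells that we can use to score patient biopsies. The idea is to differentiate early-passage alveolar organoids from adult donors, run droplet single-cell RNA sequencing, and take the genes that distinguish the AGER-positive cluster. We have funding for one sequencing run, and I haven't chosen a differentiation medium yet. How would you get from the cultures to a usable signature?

Most people would begin by dropping the Wnt activator and growth factors and adding a LATS inhibitor. That produces strong markers in small, vacuolated organoids. Withdrawal holds back growth and probably harms the cells, and you can get AGER without it.

Give the cultures 10 days to expand, followed by a week of inhibitor in their full medium. They will continue growing and contain SFTPC-positive cells as well. Confirm AGER in an extra dome before spending your run.

Practice the harvest too. With either medium, the compact organoids might need half an hour in enzyme and lose their most mature cells. Pipette and check at 4-minute intervals, quenching in cold medium when most cells have separated. Record viability and live AGER-positive cells per dome, using a few withdrawal domes to compare yields and intact stained domes to look for depletion.

The largest issue for your signature is identity. Most cells you capture will lie between type 2 and type 1, including AGER-positive ones, and few will resemble AT1 cells in tissue. Map them against a lung tissue reference, use your cultures to define a transitional signature, and take the mature AT1 signature from the tissue data.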